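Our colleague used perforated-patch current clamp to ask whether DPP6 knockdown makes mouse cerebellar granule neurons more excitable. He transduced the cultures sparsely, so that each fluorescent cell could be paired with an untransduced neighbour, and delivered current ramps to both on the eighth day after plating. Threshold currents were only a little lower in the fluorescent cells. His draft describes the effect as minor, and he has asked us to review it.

Repeat the paired recordings on days 14–18 after plating before calling the effect minor. First confirm that control-vector cells fire repetitively and that their resting potential and input resistance have levelled off. Day 8 neurons are still maturing electrically, and DPP6 knockdown changes resting conductance, and hence excitability, much more at about two weeks. Perforated patch preserves the cytoplasm and pairing removes coverslip variation, but neither reveals an effect that has yet to emerge. Nobody has established how large the shortfall is, so check by sampling both groups near days 10, 14 and 18.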